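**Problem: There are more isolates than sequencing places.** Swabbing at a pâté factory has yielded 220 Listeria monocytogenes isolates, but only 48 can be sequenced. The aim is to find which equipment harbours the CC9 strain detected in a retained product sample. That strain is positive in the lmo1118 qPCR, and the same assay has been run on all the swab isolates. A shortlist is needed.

Isolates of one clone can be nearly identical yet differ in carrying lmo1118, so a shortlist of positives may overlook contaminated equipment.

**Remedy:** Shorten the list by identifying other clonal complexes. Calibrate their assays on known positives and negatives at your working DNA concentration, placing Ct cutoffs just above the early positive cluster. Test CC9 negatives for the locally commonest complexes first. Remove clear positives only, keeping intermediate signals unassigned. Sequence the species-confirmed remainder, plus CC9 positives across sites and dates, and compare genome-wide distances. Report unsequenced candidates as unresolved.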